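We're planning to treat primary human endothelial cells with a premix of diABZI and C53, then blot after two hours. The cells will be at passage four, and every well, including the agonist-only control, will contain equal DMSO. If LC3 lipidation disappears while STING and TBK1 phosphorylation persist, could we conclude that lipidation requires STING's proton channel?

Many would ask about solvent effects, but your matched DMSO covers those. My concern is that a single inhibitor carries the whole attribution. When two processes support an outcome and both are suppressed, the intended one looks too important. In sea urchin embryos, a little extra Smad6 inhibits Nodal signalling as well as its usual target, BMP, probably through related machinery, and so exaggerates BMP's role in patterning.

Your second process is STING's passage to post-Golgi vesicles, where most lipidation happens. Interrupting it could give your result even if the channel were irrelevant.

So you couldn't conclude that yet. Premixed C53 can leave STING stuck in puncta upstream of the Golgi, with both proteins still phosphorylated. Other groups' findings are mixed, and I can only suspect it in endothelium.

Follow STING and GM130 at half-hour intervals, with and without C53. Then stimulate with agonist alone and add C53 at the Golgi peak, ahead of LC3 puncta. Lost lipidation would support channel dependence, provided confocal images show STING continuing through and beyond the Golgi.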